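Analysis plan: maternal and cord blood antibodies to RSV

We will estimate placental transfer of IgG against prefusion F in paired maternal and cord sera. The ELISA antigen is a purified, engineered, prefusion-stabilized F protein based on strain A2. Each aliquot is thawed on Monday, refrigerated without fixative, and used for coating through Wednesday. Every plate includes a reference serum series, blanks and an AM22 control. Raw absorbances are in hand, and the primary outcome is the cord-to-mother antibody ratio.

The usual analysis reads each serum against the reference curve and reports the result as antibody binding to prefusion F. Its weakness is that it takes the antigen's conformation on trust. That fails with unfixed A2 virions, whose F refolds spontaneously and irreversibly. Prefusion F can be scarce after sonication and nearly absent after three days at 4 °C. Such antigen needs a timed, gentle harvest, followed by immediate use or fixation at an intermediate formaldehyde concentration.

Our plates carry a protein engineered to hold the prefusion shape. The rapid decay of virion F does not apply to it, so we will use the standard analysis.

1. We will subtract the mean blank from each plate's readings and apply the laboratory's existing acceptance limits to the reference serum and AM22 control. Plates that fail will be repeated.

2. We will fit a four-parameter logistic curve to the reference series on each accepted plate.

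3. We will interpolate serum readings within the assay's working range, multiply by their dilution factors, and average the valid estimates for each serum. Samples above the range will be retested at higher dilutions. Samples below the quantification limit will be flagged and counted in the report.

4. For each quantifiable pair, we will divide the cord concentration by the maternal concentration and take the logarithm.

5. We will calculate the mean log ratio and its 95% confidence interval, then back-transform them to give the geometric mean transfer ratio. A value above one indicates a higher concentration in cord blood.

The antigen needs no fixation, and the results need no correction for coating day. We will describe the outcome as transfer of IgG that binds prefusion F. This includes antibodies to sites shared by both conformations, and it does not directly measure neutralization.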